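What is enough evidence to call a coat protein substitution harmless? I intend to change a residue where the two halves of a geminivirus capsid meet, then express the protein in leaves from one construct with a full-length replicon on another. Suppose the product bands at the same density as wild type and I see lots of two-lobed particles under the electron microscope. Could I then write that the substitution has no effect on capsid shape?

No. You need to look at how the two lobes meet. When coat protein is supplied in trans with a full-length replicon in leaves, interface mutants can band normally and make abundant "doubles", two adjacent isometric shells, without any detectable geminates. Even wild-type protein makes many doubles in this system, mixed with real geminates. The loss of geminates is known for two Ageratum yellow vein virus mutants in Nicotiana benthamiana, so for another substitution, assume the pairs could be either kind.

The band cannot decide this, because buoyant density mainly reflects protein and nucleic acid composition. It tells you that particles formed but leaves their shape open. Here is what to do.

1. Express and purify wild type alongside the mutant, treating them identically.
2. Dialyse the peak gradient fractions.
3. Leave 10 μL of each on a glow-discharged formvar/carbon grid for 5 minutes.
4. Wash on water three times, for 15–20 seconds each time.
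5. Stain for 15 seconds with 2% uranyl acetate, blot and air dry.
6. Take electron micrographs and have someone code them.
7. Count a pair as geminate only if a straight line runs across its full width between the halves. This step matters most, since two round shells that merely touch also look two-lobed.

If yours is a begomovirus protein, half-length alphasatellite DNA provides a cross-check. With it, the known defective mutants make only single shells, while wild type makes singles and geminates.

On decoding, expect both doubles and geminates in the control. Should neither sample show straight junctions, fix the preparation before judging the mutant. Where both show them, compare frequencies before claiming that the change is tolerated. If they appear in wild type alone, write that the substitution causes an interface defect, however many pairs it makes.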